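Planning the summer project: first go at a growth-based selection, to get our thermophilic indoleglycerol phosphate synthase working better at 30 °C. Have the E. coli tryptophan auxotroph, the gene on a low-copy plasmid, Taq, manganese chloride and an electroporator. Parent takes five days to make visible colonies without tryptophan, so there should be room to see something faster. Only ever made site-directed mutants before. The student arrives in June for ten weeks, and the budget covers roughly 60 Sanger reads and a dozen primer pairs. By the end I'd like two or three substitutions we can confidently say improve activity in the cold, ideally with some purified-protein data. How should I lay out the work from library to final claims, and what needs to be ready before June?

Aim for one selection round, then rebuild and test individual substitutions. Before June, have primers, efficient electrocompetent cells, a pilot library and a working assay with purified parent. Secure the substrate, CdRP, early, since you may need to make it.

In weeks 1 to 3, mutagenize with 0.1 to 0.2 mM manganese, collect 100,000 transformants on medium with tryptophan and sequence ten at random, aiming for two or three mutations per gene. Select washed cells without tryptophan at 30 °C beside parent and empty vector.

In weeks 4 to 6, reclone early colonies' inserts into fresh vector to exclude host and backbone effects, and sequence twenty. Changes also found in the unselected ten are probably background, even if every winner has them, since a minor template variant or early PCR error can dominate a library. Build four single mutants in verified parent, favoring other changes that recur or cluster.

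Spend the remainder measuring kcat and Km at 30 °C on independent preparations, because faster growth can simply reflect better expression.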